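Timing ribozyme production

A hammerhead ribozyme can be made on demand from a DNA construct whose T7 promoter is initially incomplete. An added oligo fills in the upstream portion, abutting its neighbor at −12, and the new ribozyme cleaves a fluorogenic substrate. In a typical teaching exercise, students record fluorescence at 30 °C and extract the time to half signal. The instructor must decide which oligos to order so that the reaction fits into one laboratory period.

The key decision is which strand carries the nick. Preserving the template strand seems sensible because the enzyme reads it, yet this gives the slower switch. Expect a non-template nick at −12 to roughly double a response time that is limited by RNA supply. A template nick gives nearly intact performance. The mechanism has not been established.

Order one non-template oligo containing an upstream docking arm, the full promoter and the ribozyme region. Order a template oligo covering the ribozyme region and the promoter through −12, where its 3′ end falls. The activator should provide the remaining template bases and pair stably with the arm. Use at least one equivalent per gene. Reverse the arrangement only when a delay is wanted.

The evidence supports this ranking more firmly than any exact ratio, so try both placements before the class, with intact and activator-free controls and one enzyme batch. Vary DNA up to about 100 nM and polymerase over 1–4 U/µL. Record onset and half-response times, since overnight signals converge as substrate runs out. Recheck if you change the temperature, nick position, promoter or polymerase.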